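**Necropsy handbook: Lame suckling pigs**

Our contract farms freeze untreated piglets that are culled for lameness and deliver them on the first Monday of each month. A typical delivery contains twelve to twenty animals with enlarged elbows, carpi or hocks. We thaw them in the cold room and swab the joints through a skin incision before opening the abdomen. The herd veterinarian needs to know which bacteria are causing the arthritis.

1. Start with a normal-looking opposite joint, because even careful preparation leaves background growth.
2. **Clean every site and apply 70% alcohol.** Flaming alone can miss sheltered skin bacteria, leaving most cultures mixed.
3. Allow evaporation and clear away flammables to prevent fire, then flame for 2–4 seconds.
4. Open with a new sterile blade and swab the lining, avoiding cut skin because it carries contaminants.
5. Compare affected joints with controls, since organisms equally common in both prove little.
6. Log the proportion of mixed cultures, because evidence for this preparation is modest. Roughly a third may remain mixed.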